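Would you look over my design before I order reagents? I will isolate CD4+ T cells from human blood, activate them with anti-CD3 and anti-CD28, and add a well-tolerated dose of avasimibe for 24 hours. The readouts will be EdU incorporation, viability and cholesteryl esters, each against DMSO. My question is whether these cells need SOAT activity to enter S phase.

Order pactimibe and eliglustat as well. Avasimibe suppresses glucosylceramide synthase (GCS) in your cells even at a tolerated dose. By 24 hours, plasma membrane hexosylceramide is sharply down and ceramide is up, so your present design cannot assign an EdU change to SOAT.

First find a non-toxic pactimibe concentration that depletes esters to the same extent as avasimibe. This gives you SOAT inhibition without detectable GCS suppression. Then run DMSO, avasimibe, pactimibe and eliglustat together for every donor. Eliglustat tests GCS selectively, whereas the older inhibitor PDMP has other actions that make a matching response inconclusive.

Keep your readouts and add plasma membrane hexosylceramide and ceramide. Plot each, and express hexosylceramide/ceramide as a fraction of the same donor's DMSO ratio to remove variation in membrane recovery.

If only eliglustat mimics avasimibe's effect on EdU, follow up GCS. If both compounds mimic it, investigate both pathways. If only pactimibe does, with neither sphingolipid altered, report that the evidence favours a role for SOAT in S phase entry.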